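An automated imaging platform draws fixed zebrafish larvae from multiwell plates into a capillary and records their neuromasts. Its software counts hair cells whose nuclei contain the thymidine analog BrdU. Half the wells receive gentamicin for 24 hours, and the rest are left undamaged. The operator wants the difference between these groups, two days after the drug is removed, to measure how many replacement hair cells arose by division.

The usual schedule supplies label after washout, but cannot mark DNA already copied. Suppose growth contributes G labeled hair cells, injury adds R through division, and a fraction f of those acquire label. The difference between groups is roughly (G + fR) − G = fR. Proliferation peaks around 12 to 21 hours after acute injury, so labeling from hour 24 may leave f near zero, however large R is. Therefore supply BrdU, or EdU, throughout the gentamicin exposure, then chase for 48 hours in plain medium. This argument has little direct evidence, so pilot both windows.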